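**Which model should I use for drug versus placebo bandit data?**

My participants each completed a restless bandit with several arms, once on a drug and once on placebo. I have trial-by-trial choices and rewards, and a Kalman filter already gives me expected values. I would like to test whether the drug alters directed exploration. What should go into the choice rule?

Most people start with an uncertainty bonus plus a bonus for the last choice. However, repetition reaches further back and mimics uncertainty avoidance, so a drug that reduces it can mask declining exploration.

Use a softmax over β(value + φU + ρH). Zero H each session, then update every arm after each choice: H ← (1 − α)H + α·1[chosen]. Fit hierarchical drug shifts on **both ρ and α**, as well as β and φ. The φ shift answers your question.

For U, try counting distinct other arms played since that arm's last selection. Its advantage over Kalman uncertainty is tentative, so cross-validate both.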